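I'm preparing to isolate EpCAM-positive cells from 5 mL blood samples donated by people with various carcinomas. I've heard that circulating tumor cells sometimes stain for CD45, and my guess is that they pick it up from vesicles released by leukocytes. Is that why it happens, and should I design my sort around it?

Yes, design around it, because some genuine tumor cells carry CD45 and a negative gate loses them. Vesicles transfer CD45 in culture and probably contribute in patients, though contact or fusion might too. Your plan is identical either way.

For a partial recovery, replace CD45 depletion and exclusion with a pooled CD3/CD14/CD16/CD19/CD20/CD56 channel. Sort live, EpCAM-positive, pool-negative cells, letting CD45 merely label subsets. Because CD3, CD14 or CD16 also appears on some tumor cells, give pool-positive, EpCAM-positive events their own tube, and judge them by imaging and preferably copy number before counting or discarding any.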